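A large surface can hold dissolved molecules through many weak contacts, even when it was chosen merely to carry them.

Fish biologists meet this possibility when they blot mucus from salmon skin. Gauze lowers the measured antibody, whereas medical wipes lower a different immune protein, probably by binding it. Consistent technique cannot prevent the loss. The general point is that a support must be tested with the particular molecule that it will touch.

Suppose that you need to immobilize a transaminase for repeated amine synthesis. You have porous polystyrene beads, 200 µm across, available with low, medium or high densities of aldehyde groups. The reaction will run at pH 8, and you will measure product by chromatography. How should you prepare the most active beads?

The enzyme will encounter the bulk material as well as its reactive groups, so match the parts:

| Mucus sampling | Immobilization |
|---|---|
| Absorbent fibres | Hydrophobic polystyrene |
| Protein to be measured | Transaminase |
| Lost protein signal | Possible loss of activity |
| Sample without absorbent | Free enzyme |

The match is imperfect, because you want the protein to stay on the solid. Recovery must therefore mean activity, or you could select beads full of inactive enzyme.

On lignin, another hydrophobic carrier, lowering reactive-group density can greatly reduce recovered activity, probably because the naked backbone does more damage than added covalent bonds. For polystyrene, this is a suspicion to check.

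Start with the high-density beads, and compare the others at equal protein loading and contact time. Rank them by activity per gram after washing. Also quench some beads with sodium borohydride before offering enzyme. If these still bind much of it, and the bound enzyme performs poorly against free enzyme, try a hydrophilic coating such as polyethyleneimine and repeat the assay.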